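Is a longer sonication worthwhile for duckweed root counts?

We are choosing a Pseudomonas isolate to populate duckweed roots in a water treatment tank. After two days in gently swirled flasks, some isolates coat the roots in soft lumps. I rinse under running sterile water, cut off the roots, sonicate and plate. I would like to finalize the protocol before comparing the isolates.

Sonicate until counts level off, but your rinse probably matters more. Running water can tear away soft biofilm, leaving a heavily colonized root with a modest count.

Switch to two slow dips for everything. This problem is known from a single Bacillus lineage, so check yours by imaging roots before and after dipping. Then float a colonized plant beside an identifiable sterile one in fresh medium, swirl for 48 hours, and plate the newcomer's root. When losses are obvious and the two assays disagree, put more trust in colonization of the newcomer.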